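On a quick reading, I would blame the engineered mutation when a rebuilt phage-defence plasmid stops protecting bacteria. But a standard cloning strain can return such plasmids with disabling damage elsewhere, possibly because the working system harms that host and broken copies prosper.

My other reading concerns gene editing with the delivery polymer polyethylenimine. Edited cells can dwindle even when the edit is harmless, probably because they received the heaviest dose and get outgrown. Both times, a growth step treated as mere handling seems to choose the cells.

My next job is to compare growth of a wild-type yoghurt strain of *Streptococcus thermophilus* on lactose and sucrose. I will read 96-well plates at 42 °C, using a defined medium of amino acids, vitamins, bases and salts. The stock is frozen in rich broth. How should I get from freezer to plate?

Defined-medium precultures could be my unfriendly host or my toxic dose: cells must make all their own fatty acids, and any variant that manages better would spread. I would then overestimate wild-type growth. In *S. agalactiae*, one to three such overnights can enrich mutants of the fatty acid synthesis repressor FabT, a selection not seen in Todd Hewitt broth. The lipid explanation is unproven, and for my species this is only a suspicion.

I can't swap the medium as one swaps hosts, since the assay needs it, but I can postpone it. I'll preculture three colonies in Todd Hewitt with lactose, refresh to OD600 0.4, wash twice in sugar-free defined medium and inoculate at 0.05. I'll sequence *fabT* from whole inocula and endpoints. Before allowing defined-medium overnights, I'll want triplicate cultures to remain wild type by sequencing after one and three passages in both media.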